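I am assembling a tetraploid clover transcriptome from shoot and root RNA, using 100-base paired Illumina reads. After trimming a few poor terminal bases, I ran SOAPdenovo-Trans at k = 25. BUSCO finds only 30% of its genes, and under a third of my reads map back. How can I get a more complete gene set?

Suspect the light trim first. It can halve this assembler's BUSCO recovery at k = 25, despite giving Trinity and Trans-ABySS a small advantage. Moving to either is the simplest fix.

To continue with SOAPdenovo-Trans, go back to the raw reads and apply Rcorrector. Retain uncorrected files for variants, as correction can blur your clover's gene copies. Next, remove adapters in Trimmomatic and follow with SLIDINGWINDOW:4:15 MINLEN:30. Let it discard a quarter of the reads if necessary.

Reassemble at 25 and compare BUSCO, complete open reading frames and back-mapping with a corrected, lightly trimmed run. Evidence for this exact cutoff is thin, so that check matters. If everything stays low, especially with high GC, search for surviving adapters.

Then test k = 21 and multiple k-mers against Trinity on the strict reads. Both can rival or overtake it, though multiple k-mers may reduce accuracy and contiguity. Lastly, compare pooling shoot and root with merging and clustering their separate assemblies, watching complete and duplicated BUSCO genes.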